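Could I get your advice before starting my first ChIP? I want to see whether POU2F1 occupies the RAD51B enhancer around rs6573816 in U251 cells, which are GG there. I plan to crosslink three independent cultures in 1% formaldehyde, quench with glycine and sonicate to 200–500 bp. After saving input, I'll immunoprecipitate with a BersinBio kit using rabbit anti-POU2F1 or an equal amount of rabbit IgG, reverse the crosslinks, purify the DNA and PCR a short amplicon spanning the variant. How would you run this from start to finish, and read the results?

If this gave a false positive despite clean controls, the likeliest source would be something IgG cannot mimic, such as your antibody cross-reacting or favouring open chromatin. IgG already covers sticky beads and general immunoglobulin background. The remainder would have to produce severalfold, locus-selective enrichment, which is unlikely with a ChIP-validated antibody, and a negative region checks much of it. The other possibility is saturated PCR making trace background look convincing, which qPCR or limited cycling avoids.

Your design is sound, so I would run it as planned. Fix roughly ten million cells per culture in fresh 1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine for five minutes and wash in cold PBS. Lyse with protease inhibitors, sonicate cold, and check for 200–500 bp fragments in a de-crosslinked aliquot. Clear the lysate, save input equal to 1% of one IP, and incubate equal portions overnight at 4 °C with about 2–5 µg of anti-POU2F1 or IgG. Capture, wash and elute following the kit. Reverse crosslinks in all samples, including input, at 65 °C for at least four hours, treat with RNase and proteinase K, and purify.

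Amplify about 80–150 bp spanning the variant, preferably by qPCR, alongside a water control, a known target such as a histone H2B promoter, and a negative region, ideally open chromatin without an octamer motif. Subtract 6.64 from the input Ct, then calculate percent input as 100 × 2^(adjusted input Ct − IP Ct).

Enrichment several times above IgG and the negative region in all three cultures supports POU2F1 occupancy within a few hundred bases of rs6573816. If only the positive locus enriches, occupancy is undetectable, and if that fails too, troubleshoot the ChIP. Because the cells are GG, the result describes the G allele and cannot establish allele preference.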